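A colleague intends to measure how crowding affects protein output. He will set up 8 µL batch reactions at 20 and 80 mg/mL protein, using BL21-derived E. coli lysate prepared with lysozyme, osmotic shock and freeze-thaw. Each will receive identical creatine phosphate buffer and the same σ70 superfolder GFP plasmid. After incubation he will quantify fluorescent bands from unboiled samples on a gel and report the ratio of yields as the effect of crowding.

The gel readout is sound, as it keeps lysate autofluorescence out of the measurement. The identical buffer is the weak point. The best nucleoside triphosphate (NTP) concentration increases with lysate concentration, probably because denser lysate consumes nucleotides faster. With standard NTPs, he will see a drop of around 80% and attribute all of it to crowding, when a simple recipe change recovers much of the yield.

He should keep the dilute reaction at 1.0 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. He should run the dense reaction at both that level and twice that level. Doubling roughly triples its output, although it will still do little or no better than the dilute reaction. Doubling NTPs in both arms would introduce another bias, since it inhibits dilute lysate. A dense tube with standard NTPs and less magnesium is a useful further control.

I recommend revising the plan so that the main comparison is between dilute lysate at standard NTPs and dense lysate at double NTPs.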